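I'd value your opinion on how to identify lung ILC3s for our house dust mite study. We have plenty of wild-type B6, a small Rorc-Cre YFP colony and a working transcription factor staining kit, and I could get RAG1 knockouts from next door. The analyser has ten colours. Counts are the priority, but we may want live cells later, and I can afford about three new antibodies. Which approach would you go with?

I'd use wild-type B6 with intracellular RORγt staining, which identifies current ILC3s and lets you use proper group sizes.

1. Spend your three antibodies on RORγt (Q31-378 works well, in PE), GATA3 and CD127, assuming you have the common surface markers.
2. Fill the other seven channels with fixable viability dye, CD45, CD90.2, a T cell channel (CD3, TCRβ, TCRγδ), a dump (CD19, CD11b, CD11c, Gr-1, NK1.1), and optionally CD4 and NKp46. If you have or can borrow CD5, give it one of those optional channels.
3. Gate live CD45+ singlets that are negative for dump, T cell markers and CD5 if included, then CD90+ CD127+, then RORγt+ GATA3-low. Keeping T cells separate matters because Th17 and γδ cells can swamp the gate.
4. Add counting beads and acquire most of the lung, since you may see only hundreds of ILC3s. Use small intestinal lamina propria as a positive control.

Save the YFP mice for live sorting, taking YFP+ CD127+ cells negative for lineage, T cell markers, CD5, NK1.1 and KLRG1. YFP records past expression, so it also labels αβ T cells and former ILC3s. Get CD5 before you sort and keep it in its own channel, because T cells that downregulate CD3 and TCR can dominate this gate but stay CD5-high. Check a sorted aliquot for RORγt, bearing in mind that the kit can destroy YFP fluorescence.

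I'd skip the RAG1 knockouts unless you're specifically testing independence from adaptive immunity, because the house dust mite response relies heavily on T cells and their baseline ILC numbers differ.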